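This entry is for building synthetic repressors in Saccharomyces cerevisiae by fusing a DNA-binding domain to a corepressor. Reusing the zinc-finger domain Zif268 from a working activator can cripple growth. Transformants carrying Zif268 fused to Tup1 or the Sin3 C-terminus (residues 600–1536) can remain too small to pick after more than a week, even at moderate expression. Zif268 fused to Mig1 residues 123–504 can allow growth but leave a mixture of repressed and unrepressed cells.

Zif268 probably brings the corepressor to unintended genomic sites and represses genes needed for growth. Its short recognition site, nine bases against TetR's 19, might make it prone to this, although other differences between the proteins, such as how much they accumulate, could matter instead.

Build the repressor on TetR, which allows normal colony growth with all three of these repression domains. Choose Tup1, Cyc8 or the Mig1 fragment, since the Sin3 fragment represses less completely.

One way to set this up is to express TetR–Tup1 from the HAC1 promoter, about tenfold weaker than TEF1, on a centromeric plasmid, and insert four tet operators into the target promoter. With a TEF1 target, expect more than 100-fold repression relative to the same modified promoter without repressor.

Inspect single-cell fluorescence from a reporter, since averages hide cells that escape repression. With plasmid-borne TetR–Tup1, a little under a tenth of cells stay brighter, possibly through plasmid loss or else through variable repressor expression. Confirm that tetracycline restores expression throughout the population; 50 µM is one working dose.

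The severe growth defect concerns Zif268 with Tup1 or the Sin3 fragment in this yeast. Zif268 remains a reasonable choice for a VP16 activator, although its fusions to the activators Med3 and Med15 can slow growth in gal80 deletion strains.

If you need a zinc finger, TALE or dCas9, or work in another host, check growth before committing to a design or abandoning it. Transform the final strain in parallel with empty vector, your fusion, a binding-dead version and the TetR version, then compare colony size (at three days for yeast). Keep your fusion if the cells grow normally and a reporter carrying its binding sites is repressed in nearly all of them, relative to empty vector.

For a new S. cerevisiae repressor whose target promoter can take tet operators, use TetR–Tup1 by default.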